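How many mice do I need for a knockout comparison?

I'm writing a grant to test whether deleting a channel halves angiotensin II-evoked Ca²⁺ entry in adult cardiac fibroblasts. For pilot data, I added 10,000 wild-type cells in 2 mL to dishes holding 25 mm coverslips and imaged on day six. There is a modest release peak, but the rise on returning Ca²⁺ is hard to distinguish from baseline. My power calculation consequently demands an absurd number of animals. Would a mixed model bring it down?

Redo the pilot before calculating anything, because your controls may have no entry to halve. Even if every cell landed on the coverslip, you seeded only about 20 cells/mm². At such low densities, these fibroblasts take on a myofibroblast-like character in about five days, with blunted release and little or no entry. No statistical model can recover an absent response.

You can exceed the suggested 300 cells/mm² with the same cell number. Following 24 hours of pre-plating, make a suspension of 1,000 cells/µL and leave 10 µL standing on dry glass, at most 6 mm wide. Incubate humidified for one to two hours before adding your 2 mL. Remove serum for at least the last day, and measure inside the patch.

That density comes from one laboratory's experience, so count nuclei, stain a spare coverslip for α-smooth muscle actin, and try several densities if entry remains absent.

Once controls show a sustained rise, use its mean and between-mouse standard deviation for your calculation. Match genotypes for density and culture age, or slower growth could imitate a channel defect.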